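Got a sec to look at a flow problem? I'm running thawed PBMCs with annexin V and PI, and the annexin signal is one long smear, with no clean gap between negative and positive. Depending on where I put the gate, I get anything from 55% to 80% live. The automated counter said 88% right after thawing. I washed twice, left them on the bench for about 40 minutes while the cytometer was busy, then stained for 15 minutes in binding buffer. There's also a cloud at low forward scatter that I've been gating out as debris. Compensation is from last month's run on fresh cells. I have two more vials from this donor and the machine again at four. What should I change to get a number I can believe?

My best bet is that the cells really are deteriorating while they wait. Thawed PBMCs often give an annexin continuum, and the counter misses early apoptotic cells, so expect less than 88%. Old compensation and annexin-binding platelets or debris may be blurring things further.

Thaw one vial at about 3:15 and keep the other in reserve. Warm it at 37 °C until a sliver of ice remains, dilute dropwise to 10 mL with warm RPMI plus 10% FBS, and spin at 300 g for 8 minutes. Wash once more and hold in medium until the cytometer is free. Then wash into binding buffer and stain 100,000 cells in 100 µL for 15 minutes in the dark, trying half, normal and double your usual annexin. Add PI and 300 µL of binding buffer, and run immediately. Check that the buffer is 1X with 2.5 mM calcium, and avoid EDTA or topping up with PBS, since binding needs calcium.

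Redo compensation today. Heat an aliquot at 56 °C for 10 minutes and mix it with untreated cells for your single stains. Also run unstained cells and a fully stained tube containing 5 mM EDTA. That tube shows the background, giving you an independent guide for the gate.

Backgate the low forward scatter cloud before discarding it. Dead lymphocytes shrink, so excluding them inflates viability. Keep the cell-sized PI-positive events and drop only the tiny fragments, using CD45 to help if you have it. Look at lymphocytes and monocytes separately too, because monocytes bind more annexin and can fill the gap.

Collect at least 20,000 cells and report the double negatives as live, alongside the PI-negative percentage and time since thaw. If the smear persists, use the PI figure and call it membrane integrity. Resting the leftovers overnight, then recounting and restaining, will show how many actually survive.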